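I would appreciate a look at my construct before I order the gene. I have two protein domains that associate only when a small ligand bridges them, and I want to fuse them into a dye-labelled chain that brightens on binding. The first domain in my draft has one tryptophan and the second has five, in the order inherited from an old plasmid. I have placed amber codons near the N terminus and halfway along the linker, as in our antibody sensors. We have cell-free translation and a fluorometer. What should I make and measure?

Swap the domains and delete the linker amber codon. Tryptophan quenches by close contact, so the domain with five belongs directly after the dye. Check their accessibility if you have a structure. A second dye helps some antibody sensors, but here the dyes may quench each other with or without ligand, which can shrink the response.

Build a short N-terminal tag with one amber codon, about eight flexible residues, the richer domain, about fifteen flexible residues, the other domain and a C-terminal purification tag to exclude truncated chains. Try ATTO520 first.

At equal sensor concentrations, measure fluorescence without ligand (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Include a solvent control. Fden/F0 estimates the ceiling on brightening. If it is near one, change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is small, work on release. Finally, titrate ligand and fit a four-parameter logistic curve.

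Expect modest brightening. These rules rest on one domain pair, so test both orders if you can.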